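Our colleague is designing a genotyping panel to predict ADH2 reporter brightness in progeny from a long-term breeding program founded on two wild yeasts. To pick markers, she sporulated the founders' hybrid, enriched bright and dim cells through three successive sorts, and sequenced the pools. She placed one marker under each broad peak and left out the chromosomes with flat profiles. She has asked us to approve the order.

Intercross before choosing markers. Take unsorted spores through two rounds of random bulk mating and sporulation, using large populations without selection, then sort and sequence again.

A flat region may contain linked alleles pulling in opposite directions. Later breeding will separate them, creating variation her panel cannot predict. Her repeated sorts acted mainly on their combined effect, so she should give up those repeats before either added meiosis.

Reports on this approach are mixed. She should check that the added markers improve predictions in independent progeny before ordering the full panel.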